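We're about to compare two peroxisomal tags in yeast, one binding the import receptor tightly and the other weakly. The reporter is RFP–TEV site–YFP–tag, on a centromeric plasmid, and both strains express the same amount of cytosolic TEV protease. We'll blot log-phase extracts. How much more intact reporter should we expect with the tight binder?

Possibly none. You're using the state of a molecule at harvest to tell which of two events came first. If the second event can still happen after the first, either order yields the same product.

Here, cleavage can follow import, probably because peroxisomes admit the folded reporter with protease bound to it. Even a tenfold advantage can vanish from the blot, leaving you to conclude that affinity doesn't matter.

Position does preserve the order, since RFP gets inside only if it is imported before being cut. Take unsaturated confocal images of live cells, locating peroxisomes by YFP. Divide background-corrected peroxisomal RFP brightness by cytosolic brightness to obtain B. Then calculate the imported fraction as Bv/(Bv + 1 − v), using 0.0085 for the peroxisomal volume share, v. Look for the tight binder's advantage in that fraction.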